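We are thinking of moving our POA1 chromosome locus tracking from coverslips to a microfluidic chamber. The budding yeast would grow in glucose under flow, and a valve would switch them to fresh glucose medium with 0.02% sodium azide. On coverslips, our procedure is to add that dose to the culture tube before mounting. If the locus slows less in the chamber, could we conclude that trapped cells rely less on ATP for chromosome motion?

No, because you would also have changed how the azide arrives. In glucose-grown budding yeast, direct addition slows POA1 about twice as much as the same dose in fresh medium after a sugar-free wash. Whether the washing or the fresh medium matters is unresolved, so your valve switch cannot be assumed to match either. If it acts like the wash, delivery alone would give you weaker slowing.

Split one log-phase culture between tube dosing and the valve switch. Give each an azide-free control, including a mock switch for the chamber, and match density and medium pH, at about 5.8. After 30 minutes, image every 0.5 seconds for a minute. Calculate 1 − K(treated)/K(control), where K is the effective diffusion coefficient.

If slowing agrees, use either setup for this locus under those conditions. If it differs, keep the datasets apart, and measure ATP, internal pH and cell volume before offering an explanation, since slowing alone does not prove ATP dependence. Run the new series with one switching program, and report it exactly.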